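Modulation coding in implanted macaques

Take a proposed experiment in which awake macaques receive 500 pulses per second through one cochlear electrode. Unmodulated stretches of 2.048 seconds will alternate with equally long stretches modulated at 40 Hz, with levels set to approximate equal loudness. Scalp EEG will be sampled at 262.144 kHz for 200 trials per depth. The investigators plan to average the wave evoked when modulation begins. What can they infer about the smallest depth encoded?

Measure the sustained 40-Hz activity alongside the onset wave in every set of trials. The reason follows from what a trial contains:

EEG = onset wave + modulation-locked activity + implant artifact + noise.

Either neural term is evidence of encoding, so failing to detect the first does not make the second zero. In adult humans with Cochlear Ltd devices, stimulated apically at 900 monopolar pulses per second, 200 trials at 50–75% depth reveal the first in a minority and the second in about four fifths. Macaques may differ, but a similar gap would push onset-based thresholds too high. Start with a few animals at 100% and 50% depth.

Artifact accompanies each pulse, so interpolate linearly from 100 µs before its onset to 900 µs after. This removes 1 ms per pulse, leaving half the record here and nothing at 1,000 pulses per second. Record opposite the implant, from mastoid to vertex, and discard the 5% of trials with the widest peak-to-peak range.

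The onset wave is slow. Low-pass at 14 Hz and test the post-onset waveform with Hotelling's T² at 0.05.

Locked activity has a repeatable phase, whereas noise does not. Without that filter, take the real and imaginary parts of each modulated segment's 40-Hz Fourier coefficient. For N trials with mean vector m and covariance S, T² = N mᵀS⁻¹m. Compare (N − 2)T²/[2(N − 1)] with F on 2 and N − 2 degrees of freedom at 0.05.

Residual artifact also has a repeatable phase, but it arrives without delay. A delay of τ seconds produces a lag of 360fτ degrees at frequency f, so τ is the slope of unwrapped lag against frequency divided by 360. Estimate it in every animal from 300 full-depth, 1.024-second epochs at each of 34, 37, 40 and 43 Hz. Artifact gives roughly zero, while the human neural benchmark is 30–50 ms.

If the onset wave appears at 50%, lower the depth and keep both measures. If neither neural term is demonstrated, turn to behavioral testing. If only delayed, locked activity remains, adopt it, and first try its shallowest significant depth as a ceiling on the encoding threshold.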